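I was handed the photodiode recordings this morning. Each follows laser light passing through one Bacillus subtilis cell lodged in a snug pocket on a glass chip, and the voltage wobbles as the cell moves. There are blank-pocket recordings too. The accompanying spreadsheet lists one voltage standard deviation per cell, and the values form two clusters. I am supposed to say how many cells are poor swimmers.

Those pockets could make healthy swimmers go quiet for long stretches, so counting the lower cluster may overcount poor ones. I need the raw voltages. I'll divide the SD in sliding 5-second windows by the blank-pocket SD and see whether individual cells visit both levels. If the pooled values are bimodal, I'll threshold where two fitted, weighted Gaussians cross. Only cells below threshold nearly throughout count as persistently slow. Switchers and time spent slow get reported separately, alongside recording length. If my count keeps shrinking with longer excerpts, it is an upper bound.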